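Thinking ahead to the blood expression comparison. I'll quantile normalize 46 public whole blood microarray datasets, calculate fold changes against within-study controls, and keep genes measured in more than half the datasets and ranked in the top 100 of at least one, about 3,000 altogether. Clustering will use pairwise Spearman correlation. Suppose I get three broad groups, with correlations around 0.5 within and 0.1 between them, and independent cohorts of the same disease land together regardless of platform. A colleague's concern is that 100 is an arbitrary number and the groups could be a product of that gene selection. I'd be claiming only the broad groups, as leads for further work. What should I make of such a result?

I find it helpful to follow one gene's signal through the analysis. It begins as RNA from a mixture of blood cells, becomes a probe intensity, and is then expressed relative to controls from the same study. Normalization removes global shifts, and the ratio leaves most platform and laboratory offsets behind. If the remaining technical effects dominated, cohorts would sort by platform, whereas here they sort by disease.

Next comes the filter. A gene needs to reach the top 100 only once, after which its fold changes are used wherever it was measured. What gets discarded is mainly poorly covered genes and those that never respond strongly. The rule knows nothing about the eventual groups, and a dataset's own selections make up only about 3% of the 3,000 genes. Choosing 50 or 200 would mostly remove or add members of the same co-regulated programmes, along with some noise. To erase a contrast of 0.5 against 0.1, those genes would need to carry a strong, conflicting pattern, which seems unlikely. Selection may raise the correlations relative to using all genes, and a borderline dataset might move, but neither undermines the broad structure.

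Finally, the fold changes become ranks, leaving their magnitude behind. Similarity then means a shared pattern of blood response, whether it comes from cell proportions or from regulation within cells. That limits mechanistic interpretation, but either source is a useful lead.

I would take the three groups as credible broad patterns and report them as leads, as proposed. Agreement between independent cohorts across platforms is good evidence that they reflect biology. Rerunning with 50 and 200 genes is a cheap way to answer the colleague, and I would expect the same groups. My main effort would go into identifying the genes and cell types that distinguish them.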